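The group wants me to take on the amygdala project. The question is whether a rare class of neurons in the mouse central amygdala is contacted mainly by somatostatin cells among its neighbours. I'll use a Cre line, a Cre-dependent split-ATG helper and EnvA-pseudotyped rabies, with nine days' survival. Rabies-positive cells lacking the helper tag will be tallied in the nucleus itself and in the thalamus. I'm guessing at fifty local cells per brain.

Before trusting that tally, I need to see what these viruses label on their own. In dorsal hippocampus, mice given a small helper dose and no Cre show up to about 20 rabies-labelled cells near the injection. Without clear tag staining, these read as inputs. I have no established figure for the amygdala, so I'll get my own.

A few Cre-negative littermates will receive the same lots and doses and also be perfused on day nine. I'll score the thalamus separately, since it needs its own check, and look there for tagged cells in the Cre mice in case the helper entered through axons.

The main test is to take the highest local control count off both the somatostatin count and the local total. If I had 30 of 50 and that control had 14, I'd be left with 16 of 36, and my majority would be gone.

Negligible controls will mean ordinary counting, and thalamic background will mean controlling for it there too. If background is substantial but purely local, I'll leave the thalamic numbers alone and keep the somatostatin claim only if it survives.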